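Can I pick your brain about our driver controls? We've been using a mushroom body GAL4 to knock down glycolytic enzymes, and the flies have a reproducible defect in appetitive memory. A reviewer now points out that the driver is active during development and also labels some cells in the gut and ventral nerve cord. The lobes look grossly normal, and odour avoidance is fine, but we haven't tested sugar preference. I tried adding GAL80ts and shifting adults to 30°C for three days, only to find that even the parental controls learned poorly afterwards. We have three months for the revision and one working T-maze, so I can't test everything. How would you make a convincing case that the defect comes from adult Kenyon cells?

I'd build the case on two experiments, adult-only knockdown and Kenyon cell GAL80 suppression, using just your strongest RNAi. Start the crosses for both now.

GAL80ts is probably salvageable, since poor learning in the parental controls suggests heat stress, often worsened by starvation and dehydration. Raise flies at 18°C, induce adults at 29°C for three to four days on fresh food, then allow 24 hours at 25°C, including starvation with a water source. Knockdown usually outlasts that recovery, but confirm it by staining or in situ hybridisation. Pilot this on controls alone for two weeks, adjusting starvation time. Then run the knockdown and both parental controls, induced and uninduced. Normal memory without induction is your evidence against a developmental cause.

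If the controls still learn poorly, switch to mushroom body GeneSwitch, feeding 200 to 500 µM RU486 for two to three days and continuing during starvation. Include vehicle-fed siblings and drug-fed parental controls, because the system can leak. Order the stock now.

For location, add MB247-GAL80 to your original driver and RNAi. If memory recovers, and a GFP reporter disappears from Kenyon cells but persists in the gut and nerve cord, those other sites cannot explain the defect alone. If the stock building is too slow, use a Kenyon cell split-GAL4 covering the same lobes, after checking its gut and cord expression. Standard split-GAL4 lines aren't repressed by GAL80, so this would address location only.

Do test sugar preference in starved, induced flies, because reduced hunger or sweet sensing could mimic your phenotype. Proboscis extension or a two-choice feeding assay keeps the maze free.

Allow six weeks for memory testing, with roughly 10 to 12 reciprocal pairs per group and genotypes interleaved daily, and repeat odour avoidance after induction. If verified adult knockdown leaves memory intact, report a likely developmental contribution and narrow the claim.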